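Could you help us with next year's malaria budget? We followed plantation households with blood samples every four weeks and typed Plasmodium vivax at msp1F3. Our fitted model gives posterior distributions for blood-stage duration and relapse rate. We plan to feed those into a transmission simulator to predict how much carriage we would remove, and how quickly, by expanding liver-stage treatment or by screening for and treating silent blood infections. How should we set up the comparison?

Start by treating your duration as a probable lower bound. With one marker, the model tends to read prolonged carriage as short episodes connected by relapses. Your simulator would then clear blood infections too quickly and generate relapses too often, which could overvalue relapse prevention and undervalue treating persistent infections. Drawing from the posterior simply passes that bias along.

1. Simulate your household sampling over a grid of durations, Weibull shapes, detection probabilities and relapse rates. Include means several times your estimate, even beyond its upper credible limit.
2. Refit each dataset using your original priors. Keep all parameter combinations whose estimates resemble your real ones.
3. Run both policies using the true values behind those combinations. Keep each duration paired with its relapse rate, because their errors are linked. Do not substitute a fixed multiplier.
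4. Report the range of benefits and timescales. If one policy wins throughout, the choice is robust to this problem. If the ranking changes, say that these data cannot settle it.

The bias has been shown for one model family with constant relapse rates and detectability, so these simulations also test whether yours shares it. Typing more loci may help, but simulate that before paying for it.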